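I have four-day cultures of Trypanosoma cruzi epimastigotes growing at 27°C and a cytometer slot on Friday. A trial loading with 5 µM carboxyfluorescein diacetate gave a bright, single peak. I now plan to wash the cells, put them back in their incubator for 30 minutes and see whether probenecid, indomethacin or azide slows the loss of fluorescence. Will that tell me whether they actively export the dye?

Run loading and efflux at 37°C, with duplicate tubes at 27°C. At the growth temperature alone, inhibition can look negligible. Warming can enlarge the shift severalfold, probably because controls expel dye faster.

Use about 7.5 mM probenecid or 600 µM indomethacin during both incubations, or pretreat for an hour with 40 mM azide in glucose-free PBS. Compare each tube with a control matched for medium and temperature, and check viability at 37°C. Strains may differ, so examine both arms before concluding that export is absent.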